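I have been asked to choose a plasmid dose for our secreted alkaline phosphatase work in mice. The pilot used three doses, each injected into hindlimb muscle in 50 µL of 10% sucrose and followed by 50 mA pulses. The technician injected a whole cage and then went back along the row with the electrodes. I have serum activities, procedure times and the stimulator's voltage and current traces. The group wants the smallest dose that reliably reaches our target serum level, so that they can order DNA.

Before I fit a dose curve, I need to know whether these muscles received comparable fields. Sucrose helps by lowering conductance, G. The stimulator fixes current, so V = I/G rises, and the field rises with it. But living muscle undoes this quickly, probably through ion entry and fluid dispersal. Even with 50 µL, I should expect about 40% of the drop to be gone in one minute and all of it by five. A minute's wait could halve expression, so working along a row could make us order more DNA than we need. Positive serum readings do not reassure me, since late pulses still work far better than none.

I will first calculate I/V from each trace and plot it against delay, checking whether any dose group waited longer. I cannot rescue the curve with a correction factor, because the recovery figures rest on limited evidence. If the waits ran to minutes, I will request this repeat:

1. I will measure each muscle's baseline conductance with our actual electrodes and pulse settings.
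2. I will arm the stimulator beforehand, allowing about twice the baseline voltage. At 1.0 mS and 50 mA, that means having 100 V available.
3. I will mount the electrodes on the injection needle.
4. I will inject, center the electrodes in the bolus and pulse at once, finishing each mouse before injecting another. This matters most, so I will log the delay and hold it constant.
5. I will record voltage and delivered current, then estimate relative field as G_baseline/G_pulse. Electrode interfaces make that approximate. If conductance has not fallen, I will assume no gain and check timing, placement and leakage.

Since our rig is untested, I also want conductance and expression from separate muscles pulsed at zero, one and five minutes. Then I can choose the dose from the promptly pulsed animals.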